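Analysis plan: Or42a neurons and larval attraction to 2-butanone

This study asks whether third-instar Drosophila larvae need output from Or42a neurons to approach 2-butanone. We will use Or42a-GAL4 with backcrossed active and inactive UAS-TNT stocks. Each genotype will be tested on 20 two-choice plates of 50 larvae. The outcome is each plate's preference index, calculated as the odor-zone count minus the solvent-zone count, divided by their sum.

Limited evidence suggests that the active strain alone can reduce attraction, even at doses saturating wild-type responses, making inactive TNT an insufficient control. We will therefore include both TNT lines without a driver. Before testing silenced larvae, we will pilot several concentrations and fix the lowest at which driverless active-TNT larvae match the other two controls in robust attraction. We will claim a requirement, at that dose only, if post-hoc tests following a driver-by-TNT-form ANOVA place silenced larvae below both active TNT alone and driver with inactive TNT.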